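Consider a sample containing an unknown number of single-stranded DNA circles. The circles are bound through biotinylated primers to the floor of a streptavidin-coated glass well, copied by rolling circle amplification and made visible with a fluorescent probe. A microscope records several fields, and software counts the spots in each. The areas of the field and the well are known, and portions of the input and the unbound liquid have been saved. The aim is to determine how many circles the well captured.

The usual approach is to amplify in plain phi29 buffer and call every spot a circle. Its flaw is that products on this surface spread into faint, irregular objects with several intensity peaks.

1. Suppose N circles are captured. If a fraction p give detectable products, and each of those is scored as s spots on average, the total count is S = N × p × s.

2. Spreading dims the products, pushing p below one, while multiple peaks push s above one. Neither factor is known, so S does not determine N. Lowering the threshold recovers dim objects but admits more spurious peaks.

3. Both factors must therefore be brought near one as the DNA grows. Including 15% PEG 4000 does this by making products bright and round. It may stop DNA from sticking to the surface, though that is unproven. Compaction oligonucleotides leave the count far lower.

4. Accordingly, capture for two hours at 37 °C in 5 mM Tris (pH 7.5), 1 M NaCl, 0.5 mM EDTA and 0.05% Tween-20, and wash twice.

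5. Combine 15 µl of 50% PEG 4000, 5 µl of 10× phi29 buffer, 1.25 µl of 10 mM dNTPs, 1 µl of 10 U/µl phi29 polymerase and 27.75 µl of water. Amplify, sealed and humidified, for two hours at 37 °C, then wash twice.

6. Label for ten minutes at 37 °C using 100 nM detection oligonucleotide in capture buffer with 10% dextran sulfate. Wash and record at least three fields at 20×.

7. Now N ≈ S = mean spots per field × well area / field area. This holds from roughly 1 fM to 10 pM, depending on the chamber, above which spots merge.

8. Verify that S approaches input minus unbound circles, using digital PCR across the ligation junction. Because the optimum rests on one slide type, compare 0, 10, 15 and 20% PEG on any new surface. Ligation and capture losses require their own calibration.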